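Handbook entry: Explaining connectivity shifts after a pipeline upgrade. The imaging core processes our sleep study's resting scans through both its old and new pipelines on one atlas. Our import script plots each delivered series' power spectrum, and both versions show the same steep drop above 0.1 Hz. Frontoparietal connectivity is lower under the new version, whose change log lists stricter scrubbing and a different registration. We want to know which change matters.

1. Work directly from the change log. Hidden filtering mismatches arise when files labelled filtered never were, but these spectra already show matching filters, so refiltering is unnecessary.

2. Ask the core to rerun the new pipeline with only the old scrubbing restored, and separately with only the old registration, because single changes isolate each effect.

3. Calculate each participant's gap from the old pipeline in z = arctanh(r), since pairing removes stable differences between people.

4. Report how much each reversal closes the gap, as this measures that step's contribution.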